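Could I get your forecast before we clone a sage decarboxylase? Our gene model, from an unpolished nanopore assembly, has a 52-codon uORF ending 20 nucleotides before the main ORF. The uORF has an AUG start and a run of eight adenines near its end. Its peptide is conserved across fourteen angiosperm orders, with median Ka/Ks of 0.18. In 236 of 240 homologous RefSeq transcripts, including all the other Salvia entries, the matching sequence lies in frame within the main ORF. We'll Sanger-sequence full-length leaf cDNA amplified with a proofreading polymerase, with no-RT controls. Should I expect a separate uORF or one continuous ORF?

A separate uORF deserves a hearing, because plant S-adenosylmethionine decarboxylases have a real, conserved one of about this length. If yours were of that kind, though, its homologues should also be separate from their main ORFs. Instead, 236 of 240 place the sequence inside the enzyme's reading frame, including every other Salvia. The Ka/Ks of 0.18 shows selection on a peptide, which an ordinary N-terminal segment would explain equally well.

RefSeq entries are often computational predictions that lean on one another, so those aren't 240 independent observations. Even so, annotation habits would hardly create an uninterrupted frame across so many different genomes. The four exceptions could easily be faulty models themselves.

Your own sequence is the weakest link. Nanopore reads estimate homopolymer length poorly, and an unpolished assembly often retains a run that is one base short. A missing adenine would shift the frame, produce a stop soon afterwards and leave the annotation software to begin the main ORF at the next suitable methionine. That would explain why the run lies near the end of the supposed uORF. The spacing fits too: if your 20 nucleotides lie between the stop codon and the downstream AUG, one extra base upstream brings the two starts into the same frame.

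A real frameshift peculiar to your sage remains possible, since adenine runs also mutate readily. But that requires a recent disruption of a conserved protein at precisely the kind of site your sequencing method most often gets wrong. Slippage during reverse transcription or PCR could add a minor shadow to the Sanger trace, but a run this short should still give a readable majority sequence.

Expect one continuous ORF, most likely with nine adenines where the assembly shows eight. I'd put the odds of continuity at better than twenty to one. Your planned cDNA sequencing will settle it, so design the clone to start at the upstream AUG.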